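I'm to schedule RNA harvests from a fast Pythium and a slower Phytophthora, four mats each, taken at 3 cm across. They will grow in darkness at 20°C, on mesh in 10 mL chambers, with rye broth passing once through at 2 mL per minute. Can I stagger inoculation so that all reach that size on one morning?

This uses size to stand for physiological state, and living tissue can look active while undersupplied. Stretched mouse muscle in simple buffer signals for growth without detectably making more protein, possibly for want of nutrients. In a still dish, these mats would keep enlarging after exhausting their free amino acids, and I'd have to stage them by assaying spent broth.

But that requires a fixed supply for the mat to run down. Here a chamber's worth of fresh broth arrives every five minutes, whereas depletion in a dish takes many hours or days. Size will do. I'll measure each species' expansion rate, start the Phytophthora correspondingly earlier, and harvest together at 3 cm.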